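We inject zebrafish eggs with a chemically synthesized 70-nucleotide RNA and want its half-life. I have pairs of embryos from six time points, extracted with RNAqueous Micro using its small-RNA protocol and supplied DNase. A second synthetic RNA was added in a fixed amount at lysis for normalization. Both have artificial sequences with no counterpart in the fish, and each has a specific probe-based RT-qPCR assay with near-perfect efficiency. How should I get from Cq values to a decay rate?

Your existing preparations are suitable, and you can fit the decay in the ordinary way.

Kit choice matters when an assay can also amplify genomic DNA. RNAqueous Micro's DNase may leave enough to inflate an endogenous transcript, which is a reason to prefer RNeasy Plus Micro's DNA-binding column and to check a multicopy repeat without reverse transcription. Here, neither sequence exists in the genome, and chemical synthesis involves no DNA template. Leftover embryo DNA has no target to contribute, so changing kits or digesting again would not improve the estimate.

For each sample, calculate ΔCq = Cq(injected RNA) − Cq(normalizer). Subtract the mean ΔCq at the first time point to obtain ΔΔCq, and take 2^(−ΔΔCq) as the fraction remaining. Regress the natural logarithm of that fraction on time. The decay constant k is the negative of the slope, and the half-life is ln(2)/k.

Keep your usual no-template controls, exclude readings outside the standard curve, and inspect the residuals for curvature before reporting a single rate.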